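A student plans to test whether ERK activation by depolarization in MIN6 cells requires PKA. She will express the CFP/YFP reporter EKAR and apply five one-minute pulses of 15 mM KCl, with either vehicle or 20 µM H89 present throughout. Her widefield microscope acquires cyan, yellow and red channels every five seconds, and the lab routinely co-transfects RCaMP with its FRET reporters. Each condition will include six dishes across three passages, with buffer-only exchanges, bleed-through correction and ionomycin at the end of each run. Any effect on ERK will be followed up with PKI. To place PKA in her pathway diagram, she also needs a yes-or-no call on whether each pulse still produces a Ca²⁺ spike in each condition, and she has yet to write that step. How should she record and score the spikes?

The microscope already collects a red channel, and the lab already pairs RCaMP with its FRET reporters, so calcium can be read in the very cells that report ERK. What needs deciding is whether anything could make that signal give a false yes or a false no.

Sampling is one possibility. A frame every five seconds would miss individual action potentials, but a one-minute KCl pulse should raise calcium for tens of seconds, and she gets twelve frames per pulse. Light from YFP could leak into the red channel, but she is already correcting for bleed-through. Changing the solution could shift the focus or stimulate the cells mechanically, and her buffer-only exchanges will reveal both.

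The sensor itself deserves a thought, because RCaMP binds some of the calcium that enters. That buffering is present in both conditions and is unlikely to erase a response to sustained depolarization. Its affinity matters more, because a yes-or-no call depends on the detection limit. With a dissociation constant near 1 µM and a Hill coefficient around two, tripling calcium from 50 to 150 nM would use about 2 percent of the sensor's range. If H89 weakens calcium entry, real spikes could vanish from the red trace while vehicle and ionomycin responses look excellent. She might then conclude that PKA is required for a spike that still happens.

The same rise would span roughly 40 percent of the range of a 50 nM sensor such as YC-Nano50, so that is what she should score. Its colors overlap with EKAR's, which means preparing sister dishes containing only YC-Nano50 and RCaMP and pulsing them identically under vehicle and H89. After confirming that YC-Nano50 is not saturated at rest, she should call a spike whenever its normalized ratio rises with KCl beyond the buffer-only change and recovers on washout. RCaMP remains useful for distinguishing larger rises, and her report should say that the call came from parallel cells.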